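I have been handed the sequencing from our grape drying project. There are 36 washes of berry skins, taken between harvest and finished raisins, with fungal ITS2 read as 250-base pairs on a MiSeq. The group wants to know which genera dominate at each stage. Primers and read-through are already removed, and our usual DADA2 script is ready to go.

Before I run it, I should allow for fungi whose reads lose quality halfway along. Our truncQ=2 leaves those tails attached, so the pairs fail filtering or merging, and even the commonest genus could vanish. Raising maxEE would still leave them hard to merge.

I will first put every library through paired-end Trimmomatic with SLIDINGWINDOW:5:20, then filter surviving pairs with truncLen=0. That setting is not proven best, so I will compare genus counts and raw-to-merged retention against an untrimmed run, watching for long amplicons that lose their overlap.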